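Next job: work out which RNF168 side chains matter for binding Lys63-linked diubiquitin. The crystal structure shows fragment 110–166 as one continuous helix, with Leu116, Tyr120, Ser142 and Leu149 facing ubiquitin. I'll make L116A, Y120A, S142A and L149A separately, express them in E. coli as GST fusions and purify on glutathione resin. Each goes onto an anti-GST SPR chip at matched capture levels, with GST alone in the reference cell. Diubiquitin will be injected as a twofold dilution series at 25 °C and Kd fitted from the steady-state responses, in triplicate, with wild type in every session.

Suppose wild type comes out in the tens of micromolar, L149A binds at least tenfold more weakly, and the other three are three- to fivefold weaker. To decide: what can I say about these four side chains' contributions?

The main alternative to lost contacts is that the substitutions disrupt the fold. Here, though, the fragment is a single helix with no core to collapse, and these side chains face the partner. Alanine also favours helix at least as well as leucine, tyrosine or serine. Explaining even a threefold loss this way would require roughly a two-thirds drop in the binding-competent population, which is unlikely from these changes.

GST pairing could add avidity, so treat the Kd values as apparent. Matched capture makes the mutants reasonably comparable with wild type, and although avidity could alter the exact ratios, it is unlikely to invent the pattern. Also, L149A will have a Kd of hundreds of micromolar or more, so report a lower bound if its curve doesn't approach saturation.

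You can conclude that all four side chains contribute to binding Lys63-linked diubiquitin, supporting the crystallographic interface. Leu149 matters most among those tested, with its replacement costing at least about 1.4 kcal/mol in apparent binding energy. Leu116, Tyr120 and Ser142 each contribute roughly 0.65–0.95 kcal/mol, too similar to rank confidently. These are effects relative to alanine, and they needn't be additive.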